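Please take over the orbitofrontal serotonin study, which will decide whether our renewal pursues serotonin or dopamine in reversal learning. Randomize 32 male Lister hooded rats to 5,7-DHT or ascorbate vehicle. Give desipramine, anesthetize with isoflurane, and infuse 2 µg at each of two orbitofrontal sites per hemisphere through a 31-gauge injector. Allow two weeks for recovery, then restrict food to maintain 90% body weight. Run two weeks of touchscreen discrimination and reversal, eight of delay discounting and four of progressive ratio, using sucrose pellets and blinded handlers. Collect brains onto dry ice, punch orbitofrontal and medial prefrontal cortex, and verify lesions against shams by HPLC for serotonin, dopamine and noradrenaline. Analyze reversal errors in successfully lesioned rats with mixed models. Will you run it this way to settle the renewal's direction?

I start with what a serotonin axon in orbitofrontal cortex goes through. It takes up 5,7-DHT through its transporter and degenerates over the following days. Neighboring noradrenaline axons could suffer too, but desipramine protects them, and the catecholamine measurements would reveal lasting collateral damage. Ascorbate limits oxidation of the toxin before uptake, while the medial prefrontal punch checks for spread. Food restriction and injector damage apply equally to shams, so I see no reason to change those steps.

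The axon's cell body, however, sits far away in the raphe and will probably survive a local cortical infusion. Serotonin neurons are unusually capable of regrowth, and spared fibers can sprout into vacant territory over weeks to months. Reversal testing happens in weeks three and four, when depletion should still be deep. The rat then spends twelve more weeks on other tasks, so its brain reaches the dry ice sixteen weeks after surgery. Freezing preserves the chemistry of that day, which may differ considerably from the chemistry during reversal.

That gap matters because HPLC decides who enters the analysis. A rat that was well depleted during reversal could recover enough serotonin to be discarded as a failed lesion. The remaining group would be smaller and skewed toward animals with the most severe damage or poorest regrowth. Comparison with shams cannot reconstruct the earlier depletion, and a weak behavioral effect alongside modest terminal depletion could wrongly steer the renewal toward dopamine.

I would therefore run it with one change: collect the brains immediately after reversal, about four weeks after surgery, leaving delay discounting and progressive ratio to a separate study. Lesion verification would then describe the state in which the rats made the errors that decide the renewal. I cannot say how much reinnervation this dose would allow by sixteen weeks, but I am fairly confident that the risk of misclassifying lesions is too large to accept for this decision.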